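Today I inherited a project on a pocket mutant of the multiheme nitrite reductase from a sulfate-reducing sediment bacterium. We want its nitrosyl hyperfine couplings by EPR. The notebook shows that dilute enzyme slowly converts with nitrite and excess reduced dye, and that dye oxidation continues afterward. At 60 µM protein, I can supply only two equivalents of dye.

Simply scaling up and freezing would probably cost me at least half the signal, since continuing dye consumption suggests that NO escapes and electrons are spent replacing it. Excess NO should reverse that loss. I'll reduce anaerobically with dye and 2 mM nitrite at pH 7 for 30 minutes, add 30 equivalents of the NO donor DEANO, and leave it capped another hour before freezing. Mutants can need that long, apparently because slow proximal ligand release draws reduction forward. The timing is unproven here, so I'll first find the optical plateau using 10 µM enzyme at identical ratios.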